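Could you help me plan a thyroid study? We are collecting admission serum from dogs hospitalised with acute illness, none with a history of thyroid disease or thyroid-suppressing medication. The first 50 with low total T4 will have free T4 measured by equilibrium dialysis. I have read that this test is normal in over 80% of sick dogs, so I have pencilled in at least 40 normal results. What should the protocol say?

Predicting 40 could leave you far too high, because that percentage includes dogs with normal total T4. For your subgroup, allow for roughly 40% to over 95% normal. Evidence is limited, and laboratories disagree for unexplained reasons.

1. Ask your laboratory for its figures in similarly ill euthyroid dogs with low total T4. Until then, state the whole range.
2. Keep to one kit, laboratory and thaw, since measurement conditions can change the proportion greatly.
3. Retest after recovery, two to four weeks after discharge. Low free T4 during illness does not establish hypothyroidism.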